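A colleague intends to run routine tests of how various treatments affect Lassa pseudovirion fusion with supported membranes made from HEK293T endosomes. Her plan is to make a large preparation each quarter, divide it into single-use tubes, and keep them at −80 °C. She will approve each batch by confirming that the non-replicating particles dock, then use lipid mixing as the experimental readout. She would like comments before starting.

The storage step has to change. Endosomes frozen at −80 °C yield malformed membranes that have lost the ability to support fusion. Particles still dock on them normally, so her approval test would pass a useless batch, and she could later mistake the missing fusion for a treatment effect or dead particles.

She should make smaller preparations, keep them at 4 °C, and retire each after two weeks. About a quarter of the fusion activity will be gone by then. That is workable provided each treatment is compared with a control from the same preparation on the same day. She should not use that rough figure to adjust her numbers.

Approval also belongs in every session. She needs to see a smooth membrane and to measure what fraction of docked particles fuse in an untreated or vehicle sample. These checks show whether a membrane works, though they will not explain a failure.

Her particle aliquots can stay in the freezer. I recommend proceeding once the quarterly frozen batch is replaced by fortnightly refrigerated ones.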